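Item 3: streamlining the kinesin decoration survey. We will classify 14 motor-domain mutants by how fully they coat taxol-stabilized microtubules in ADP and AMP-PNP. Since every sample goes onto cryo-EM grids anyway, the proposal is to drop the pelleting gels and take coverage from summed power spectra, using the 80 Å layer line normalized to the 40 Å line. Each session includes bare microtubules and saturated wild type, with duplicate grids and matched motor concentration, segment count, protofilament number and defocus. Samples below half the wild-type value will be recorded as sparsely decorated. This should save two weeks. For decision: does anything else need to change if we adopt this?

The 80 Å layer line grows when motors add density once per tubulin dimer. Its strength depends on both how many motors are bound and how consistently they are positioned, whereas pelleting counts bound protein regardless of orientation. Substituting one for the other assumes that a bound motor contributes equally across all mutants and both nucleotides.

That is plausible for wild type in AMP-PNP, where heads dock rigidly. In ADP, heads bind weakly and can remain attached while rocking or diffusing along the lattice. Mutations may cause similar disorder even in AMP-PNP. Such motors contribute much less to the layer line. If intensity is measured, a reduction of only about 30% in ordered amplitude halves the signal, so a well-coated microtubule could be recorded as sparse.

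Matching segment count, protofilament number and defocus deals with the main imaging differences, and duplicate grids address preparation variability. Neither separates disorder from absence. Bare microtubules and saturated wild type set endpoints without representing a bound but mobile mutant, and normalizing to the 40 Å line cannot restore the missing signal. Inspecting micrographs might reveal a fuzzy coat, but small disordered heads would be hard to quantify.

The ambiguity is mainly in one direction. A strong line is good evidence of substantial decoration, so those samples need no gel. Only weak lines require an independent measure of binding.

Adopt the spectra as the first pass, but retain pelleting for samples below half the wild-type value, using the grid buffer, nucleotide and protein concentrations, with a microtubule-free spin to subtract aggregated motor. If bound motor per dimer is also low, record sparse decoration. If it is high, record the sample as bound without ordered decoration on grids. This gives up part of the two weeks, especially for ADP samples, but keeps the classification about coverage.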